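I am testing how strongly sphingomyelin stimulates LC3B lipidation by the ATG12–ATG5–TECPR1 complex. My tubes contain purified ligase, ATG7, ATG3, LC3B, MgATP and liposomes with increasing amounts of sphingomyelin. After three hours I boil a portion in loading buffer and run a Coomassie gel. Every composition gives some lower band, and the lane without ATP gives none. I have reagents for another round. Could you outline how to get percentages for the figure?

Spin down the liposomes in your next round, and count only the lower band in the pellet as product. ATG7 activates LC3B by AMPylation, creating a soluble form that can run at the LC3B-II position. A composition that supports no lipidation can therefore look active in an unfractionated sample. Your clean ATP-free lane does not settle this, because both forms need ATP.

1. Centrifuge the protein stocks to remove aggregates. Set up the titration with matching no-ATG3 tubes, which keep membranes and LC3B activation but cannot conjugate. Include no-liposome and no-ATP tubes too.
2. After incubation, centrifuge at roughly 180,000 × g for 30 minutes, with no detergent or loading buffer present.
3. Draw off the entire supernatant straight away. Bring each fraction to the same final volume in loading buffer.
4. Run equal volumes in neighbouring lanes, stain, and measure background-corrected bands in the linear range.
5. Calculate **% lipidated = 100 × lower pellet band / (both pellet bands + both supernatant bands)**.

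Real product should vanish when ATG3, ATP or liposomes are missing. Any signal in the no-ATG3 and no-liposome pellets shows your background, including protein stuck to the tube. A lower supernatant band that survives omission of ATG3 but needs ATP points to the intermediate.

Since you are changing the lipids, use a fluorescent lipid tracer to verify that every composition sediments well. Otherwise, poor recovery could look like poor activity. Extend the spin or float the vesicles if necessary.

Resist correcting the old gel by subtracting a no-ATG3 value, because active reactions may use up the intermediate. There is no established general size for this error. The lower supernatant band divided by total LC3B will tell you how large it is at each sphingomyelin level.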